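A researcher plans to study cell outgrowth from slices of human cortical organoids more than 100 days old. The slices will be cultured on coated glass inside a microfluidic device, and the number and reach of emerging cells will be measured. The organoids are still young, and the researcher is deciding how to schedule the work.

**1. Should the slices be cut now and kept in medium until needed?**

No. Although this limits necrosis, slices left floating for days or weeks fail to attach to coated glass, for reasons not yet established. Fresh slices attach and sprout. Keep the organoids intact until plating day, cut at 200–250 µm, and plate after 1–3 hours of recovery in the incubator.

**2. Does a necrotic centre make a slice useless?**

No. In cortical organoids, it usually falls out at cutting or within a few days. The living ring attaches and produces outgrowth, so keep it.

**3. What if a wait between cutting and plating seems unavoidable?**

Test it on several organoids from one batch. Slice half early and float the slices for that interval, and slice the rest on plating day. Plate about ten slices per group identically. Count attachment after the day-two medium change and examine outgrowth on day four. This reveals whether waiting matters, without identifying a cause. If both groups fail, check coating, handling and tissue health, then repeat. If both do well, allow the wait. If floated slices do clearly worse, cut on plating day.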